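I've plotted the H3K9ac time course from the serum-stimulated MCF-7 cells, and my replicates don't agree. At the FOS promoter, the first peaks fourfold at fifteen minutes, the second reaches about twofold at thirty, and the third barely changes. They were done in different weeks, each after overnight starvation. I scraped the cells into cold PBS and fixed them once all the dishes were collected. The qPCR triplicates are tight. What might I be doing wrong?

The likeliest problem is fixing after collection. Cold PBS doesn't reliably stop acetylation and deacetylation, and scraping itself can induce FOS, so each sample keeps changing for a different length of time. Tight triplicates only show that the qPCR pipetting is good.

Fix each dish at its time point by adding fresh formaldehyde directly to the medium to 1%. Rock for 10 minutes at room temperature, quench with 125 mM glycine for 5 minutes, then wash and scrape in cold PBS with protease inhibitors and 10 mM sodium butyrate. Staggering the serum additions lets you fix everything together. Try 0, 10, 15, 30 and 60 minutes.

Next I'd suspect variable starvation or stimulation. Overnight may not fully quiet MCF-7 cells, and a high baseline shrinks the fold change. Seed equal numbers, aim for about 70% confluence, wash twice and starve for a fixed 24 hours in phenol red-free medium, extending to 48 if needed. Use one lot of prewarmed serum, and handle the zero dish gently, since even a medium change can induce FOS.

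The ChIP itself may also vary between weeks. Freeze the fixed pellets and process them together with one antibody lot and equal chromatin, sheared to 200 to 500 bp. Include total H3 to account for nucleosome loss, plus GAPDH and a silent region as controls.

Before repeating, replot your existing data as percent input. A high zero in the third run points to preactivated cells, while poor enrichment throughout suggests a weak IP. Next time, lyse parallel dishes directly for phospho-ERK at 10 minutes and FOS mRNA at 30. If those vary, the culture or stimulation is responsible, and if they agree, look to fixation and ChIP.

Should induction be consistent but acetylation remain modest, try primers over the first transcribed nucleosomes, as the FOS promoter is already fairly acetylated at rest.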